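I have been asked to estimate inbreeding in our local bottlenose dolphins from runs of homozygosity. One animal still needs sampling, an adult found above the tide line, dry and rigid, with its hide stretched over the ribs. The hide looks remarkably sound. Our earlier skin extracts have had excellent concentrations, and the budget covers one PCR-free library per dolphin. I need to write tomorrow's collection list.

A rushed inbreeding estimate could mistake poor coverage for homozygosity. If I choose skin for its yield and the DNA is shattered, I may get a weak library and miss heterozygous sites.

This animal is mummified. Its hide has taken the sun and weather, while shelter and drying have probably protected the muscle. Skin should still give more and cleaner DNA, but concentration tells me almost nothing about length.

So I will cut deep back muscle, below and behind the dorsal fin, bag it, and freeze it at −20 °C. I will add no ethanol, since muscle stored that way can be more fragmented. Yields will be low and erratic, so I want enough for several extractions, though I cannot be sure that will make up the shortfall. Backup skin goes into 96% ethanol.

Labs have had mixed results with this, so I will measure the DNA integrity number of both tissues before choosing. Then I will check the provider's integrity, quantity, and purity requirements separately, and order shallow sequencing to see how much of the DNA is dolphin.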